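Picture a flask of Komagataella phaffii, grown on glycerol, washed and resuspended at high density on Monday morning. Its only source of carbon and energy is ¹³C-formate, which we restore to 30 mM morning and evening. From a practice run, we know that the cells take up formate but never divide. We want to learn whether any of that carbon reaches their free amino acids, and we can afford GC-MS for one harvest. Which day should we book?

Many of you will say Thursday, because more feeds should mean more label. Book Tuesday, at about 24 hours.

Free amino acids are constantly replaced, so they can lose label they once had. Oxidising formate gives just one NADH, and assimilating it costs ATP and reducing power. The cells probably starve despite our feeding, and unlabelled carbon from their own biomass dilutes the pools. By Thursday, expect weaker labelling in most of them, though methionine may hold up.

So watch their appetite. At each feed, subtract the remaining formate from the concentration just after the previous feed, then divide by elapsed time and cell density. If that rate plunges early, harvest early.

Quench cold, extract in hot ethanol, and compare with replicate flasks given ordinary formate. Starting with serine and methionine, look for a fall in the unlabelled fraction, M+0, that exceeds measurement error and replicate scatter.

The evidence for this timing is thin, and starvation is an inference. When you can afford it, add a Thursday sample and measure the loss yourselves.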